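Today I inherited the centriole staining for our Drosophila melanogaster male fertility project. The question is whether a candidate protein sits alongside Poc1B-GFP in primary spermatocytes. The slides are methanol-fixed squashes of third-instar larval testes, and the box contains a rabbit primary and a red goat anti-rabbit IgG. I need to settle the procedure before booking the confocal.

I will stain with the rabbit primary and the goat secondary we already own, alongside a routine slide without primary. Goat and donkey IgG become a concern in mature fly sperm, where they tend to bind near the centriole by themselves and I would want VHH or IgY detection. Larval testes have no mature sperm, and spermatocyte centrioles are not known to show that binding, so there is nothing to replace. I will image both slides at the same settings. If the control spermatocytes are dark, I can score overlap with Poc1B-GFP normally.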